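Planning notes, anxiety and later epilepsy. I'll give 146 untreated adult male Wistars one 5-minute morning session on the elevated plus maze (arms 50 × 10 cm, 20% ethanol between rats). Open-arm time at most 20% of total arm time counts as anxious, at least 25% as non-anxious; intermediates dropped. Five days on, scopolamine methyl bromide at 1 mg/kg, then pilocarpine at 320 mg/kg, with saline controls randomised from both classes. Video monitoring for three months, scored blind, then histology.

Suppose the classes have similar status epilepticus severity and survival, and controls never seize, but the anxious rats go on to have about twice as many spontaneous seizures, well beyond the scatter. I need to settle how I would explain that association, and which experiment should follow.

Let's follow a rat from the maze to its seizure count. We first turn behaviour into a ratio, leaving behind centre time and distance travelled. Could we just be sorting sluggish rats from active ones? Dividing by total arm time removes much of that, since moving less needn't change which arm a rat prefers. A nearly motionless rat could be misclassified, but such rats would have to make up much of the anxious class. That is unlikely in healthy, untreated adults, and closed-arm entries will tell us.

Next we drop the intermediates, which sharpens the contrast without creating it. Pilocarpine removes more animals, but similar status severity and survival argue against unequal injury or selection. Finally, video leaves nonconvulsive seizures behind. To explain a doubling, the calmer rats would need to hide about half their seizures that way, with no particular reason to do so. We can accept the difference for behavioural seizures.

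Our likeliest explanation is a pre-existing trait, perhaps in limbic inhibition or stress-hormone regulation, that promotes both anxiety and epileptogenesis after an insult. We haven't shown that anxiety itself is the cause. Next we would classify a fresh cohort, sample some for baseline corticosterone and amygdala and hippocampal inhibition, and randomise the rest within class to an anxiety-reducing intervention or control. We would finish treatment before pilocarpine, confirm comparable status and monitor by video-EEG, asking whether the seizure gap narrows.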